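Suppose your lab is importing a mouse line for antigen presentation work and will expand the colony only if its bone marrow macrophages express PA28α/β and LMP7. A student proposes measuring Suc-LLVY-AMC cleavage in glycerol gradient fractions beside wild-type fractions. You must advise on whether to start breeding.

**Would normal cleavage justify expansion?**

No. These fractions stay almost fully active without PA28, despite its strong stimulation of isolated cores.

**Would it at least establish LMP7?**

It would not. LMP7 deficiency reduces gradient activity with core numbers maintained, but labs get conflicting results, including similar or far higher activity in other preparations.

**What should determine the decision?**

Immunoblot for both proteins, and test your assay on wild-type cells and each knockout, using matched protein loads and independent cultures. Expand the colony if the blots confirm both.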